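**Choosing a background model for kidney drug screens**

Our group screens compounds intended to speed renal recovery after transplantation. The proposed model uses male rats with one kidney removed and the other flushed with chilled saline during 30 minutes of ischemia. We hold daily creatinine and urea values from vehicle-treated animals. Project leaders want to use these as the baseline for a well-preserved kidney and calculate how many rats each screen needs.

1. Do not adopt these values as a well-preserved baseline. Cold saline can cause worse, longer injury than the mild insult of 30 minutes of warm clamping, so a successful compound might merely be treating flush damage.
2. Flush with histidine-tryptophan-ketoglutarate (HTK) preservation solution at 4 °C. It causes less injury than saline and works best cold. Moving saline to 15 °C leaves it similarly harmful.
3. Confirm the difference locally, because reports conflict and the supporting work involved no actual transplants. Pilot both fluids alongside sham, clamp-only and unflushed vessel-repair controls, matching ischemia times.
4. Measure creatinine and urea at baseline and on days 1, 3 and 5, and examine histology on days 3 and 5. Shams should stay normal, and clamp-only rats should be improving by day 3.
5. Size the screen from the chosen model, since saline data may misstate both variability and room for improvement. For drug effect d and standard deviation s, use about 16(s/d)² + 1 rats per group, plus losses, for 80% power at two-sided α = 0.05.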